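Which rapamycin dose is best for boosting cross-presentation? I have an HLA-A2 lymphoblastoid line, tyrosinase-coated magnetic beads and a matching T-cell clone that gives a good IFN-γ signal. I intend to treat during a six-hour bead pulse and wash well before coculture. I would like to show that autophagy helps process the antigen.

Most people would titrate rapamycin and look for a rise. Prepare for a drop instead. It induces autophagy but can depress IFN-γ after washout, even with ready-trimmed peptide and unremarkable viability, uptake and MHC-I. The evidence is limited, so pilot your line.

At every dose, run minimal peptide too, matching the beads' subsaturating response. Calculate R = drug/vehicle for each, and test ln(R beads) − ln(R peptide) against zero over independent repeats. Equal proportional drops suggest general suppression. Claim altered processing only for a difference that measured bead uptake cannot explain.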